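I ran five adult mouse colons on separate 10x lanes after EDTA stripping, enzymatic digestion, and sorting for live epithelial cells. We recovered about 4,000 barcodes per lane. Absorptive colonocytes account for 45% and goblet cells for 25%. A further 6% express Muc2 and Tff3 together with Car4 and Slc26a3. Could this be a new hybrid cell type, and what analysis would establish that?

The usual argument is that a 6% cluster is too large to be doublets when loading predicts about 3%. Its flaw is that the prediction counts only cells meeting by chance. Goblet cells are sealed to colonocytes by tight junctions, and pairs can survive both digestion and sorting, driving estimated rates to roughly 30%. Finding few doublets between other cell types would not clear this cluster.

Work on each mouse separately, before integration.

1. Score cell cycle. Dividing cells can have high counts and mixed markers, but express genes such as Mki67 and should stay.
2. Check whether the cluster's UMI and gene counts exceed those of both colonocytes and goblet cells.
3. Check whether it lacks genes that distinguish it from both parents.
4. Run DoubletFinder with a 20% expected rate, pN = 0.25, and pK swept per sample. See whether calls gather in the cluster.
5. Build a synthetic doublet by averaging normalized expression within each parent and then averaging those two profiles. Look for a correlation of at least 0.99 with the cluster's mean. Compare each parent alone too, because related cells already correlate highly.

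If steps 2 through 5 all point to pairs, remove the cluster and report it as putative doublets.

Next, calculate the implied overall rate from the barcode fractions as fAB / (2 × fA × fB). Yours is 0.06 / (2 × 0.45 × 0.25), or about 27%, which is plausible for epithelium. The formula overshoots with preferential pairing or a large mixed cluster. Extreme values call for checking digestion, ambient RNA, and whether real cells are mixed in.

Merge the cleaned samples and repeat at 10% to find rarer doublet clusters. Also ask whether the population recurs with another dissociation protocol and fits lineage tracing.

These cutoffs are working choices and cannot exclude rare true hybrids. Keep a cluster with singlet-level counts or its own markers, and confirm both programs within individual cells in situ before naming it.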